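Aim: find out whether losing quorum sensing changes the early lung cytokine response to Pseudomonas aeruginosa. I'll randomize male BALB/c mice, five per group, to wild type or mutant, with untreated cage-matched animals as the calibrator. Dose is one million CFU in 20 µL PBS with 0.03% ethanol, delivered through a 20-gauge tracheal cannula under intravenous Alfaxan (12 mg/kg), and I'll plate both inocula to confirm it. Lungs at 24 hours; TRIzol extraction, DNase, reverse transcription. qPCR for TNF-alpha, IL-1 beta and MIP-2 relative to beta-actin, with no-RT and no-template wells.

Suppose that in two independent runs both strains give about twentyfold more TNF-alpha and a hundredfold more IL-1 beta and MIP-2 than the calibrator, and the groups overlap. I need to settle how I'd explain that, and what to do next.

The obvious reading is that both strains provoke a strong early response that does not need quorum sensing. That makes sense, because the mutant still carries LPS and flagellin, which drive these cytokines through innate receptors.

My calibrator animals had no anaesthetic or cannula, so could the procedure be producing the signal and hiding a strain difference? It would have to supply most of a hundredfold induction a full day later. Brief anaesthesia, cannulation and 20 µL of PBS with trace ethanol should cause only mild, largely transient irritation, whereas a million Pseudomonas readily cause inflammation on this scale. Even a generous threefold procedural rise would be only about 3% of the IL-1 beta or MIP-2 signal, and both groups share it.

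The obvious reading holds: losing quorum sensing makes no detectable difference to these transcripts at this dose and time. I'll report mutant-to-wild-type ratios with confidence intervals, since five mice per group can miss modest effects, and then move on to later time points with lung counts and cytokine protein.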